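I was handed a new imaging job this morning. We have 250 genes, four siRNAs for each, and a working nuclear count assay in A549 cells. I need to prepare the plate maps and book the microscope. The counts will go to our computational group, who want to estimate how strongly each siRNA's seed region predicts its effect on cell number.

Most people would start with one siRNA per well. Would that waste plates? It could if I only owed them a gene ranking, since duplicate pools can deliver a similar one at a quarter of the size. Even then I would pilot both formats, as pooling has not held up in every lab.

Here, though, each count must trace back to one seed, and mixing four sequences would destroy that link. I will use the ordinary layout, run it twice independently, and hand over plate-normalized scores for every siRNA.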